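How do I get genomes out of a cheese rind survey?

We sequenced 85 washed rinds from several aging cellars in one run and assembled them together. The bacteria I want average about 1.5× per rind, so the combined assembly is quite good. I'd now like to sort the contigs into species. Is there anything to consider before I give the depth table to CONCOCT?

Running CONCOCT on a depth table is standard, but at 1.5× its pseudocounts and logarithms turn chance differences of a few reads into misleading profiles. Short contigs and scarce species are easily misplaced. It is better suited to spending your budget on 10–20 contrasting rinds, with coverage reported separately for each.

Since you already have the reads, use a multinomial mixture such as MetaGen, for which 85 samples are an asset. Supply unnormalized read counts per contig per rind, keeping contigs longer than about 1 kb, and do not merge the rinds. The model learns each genome's weight π_k and its share of reads a_kj in rind j. It assigns contig i, with counts x_ij, to the genome maximizing π_k ∏_j a_kj^x_ij, and chooses the number of genomes by BIC. Expect only partial separation of strains.

Not everyone sees the same benefit, and newer binners may narrow the gap. Try both approaches on simulated rinds at your depth, then compare completeness and contamination of the real bins using single-copy genes.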